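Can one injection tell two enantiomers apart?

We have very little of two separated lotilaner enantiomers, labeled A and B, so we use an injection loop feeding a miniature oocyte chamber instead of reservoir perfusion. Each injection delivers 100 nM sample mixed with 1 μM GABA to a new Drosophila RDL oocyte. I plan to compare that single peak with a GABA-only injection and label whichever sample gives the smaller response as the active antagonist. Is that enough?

That shortcut could put the labels on the wrong vials. On first arrival with low GABA, active lotilaner raises the peak to roughly 130% of control. Its inactive partner stays near 100% and therefore gives the smaller response. Lotilaner's inhibition, to roughly 70%, appears on subsequent pulses. Delivering the mixture through a loop does not remove this behavior.

Begin by running a GABA concentration series through the loop, since dilution in the tubing can change what reaches the cell. Work at about EC10 or less, where desensitization is modest and enhancement is visible.

For each sample, mount an oocyte that has never encountered drug. Set the flow to give 30-second exposures, and inject GABA five times, once a minute, to establish a steady reference. Then make two to five injections of the mixture at the same pace. If material is scarce, the second injection is the one you cannot skip.

Read the peak and the current at the end of every exposure. Divide each by the matching value from the fifth control and multiply by 100. Look at these in order, because a mean of the first two peaks could make both vials seem inactive. The active sample should go up and then down, while the inactive one should stay within about 10% of baseline throughout.

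Run fipronil on another cell as your open-channel blocker. It should reduce the very first response. Check both samples by chiral chromatography too, because slight contamination with active compound matters at high doses.

Finally, confirm the assignment by measuring potency on separate oocytes, with about 75 seconds of preincubation per concentration and GABA near EC50. No overshoot is expected there. This confirmation matters because the initial rise varies between cells and rests on limited evidence, so replicate it in your chamber before relying on it.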